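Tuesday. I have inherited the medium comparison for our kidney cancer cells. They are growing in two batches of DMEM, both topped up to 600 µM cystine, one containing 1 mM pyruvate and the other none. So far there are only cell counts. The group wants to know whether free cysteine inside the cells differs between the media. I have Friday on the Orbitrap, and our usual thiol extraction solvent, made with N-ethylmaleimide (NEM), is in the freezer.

What would that solvent actually count? Some cysteine in the pyruvate cells will be tied up as the thiazolidine 2MTDC. The binding is reversible, so capping the free thiol drains the bound pool into my signal. Even 0.5 mM NEM does this. I could see identical peaks despite a real decrease.

I need something recorded before lysis that cannot run backwards. Cysteine's stable thioethers with dihydroxyacetone phosphate (1DC) and glyceraldehyde-3-phosphate (3GC) fit, so I will measure those in NEM-free extracts.

That means three sets of six-well plates: one for plain 80% methanol, one for cell volume, and one for total available cysteine, using 80% methanol with 0.5 mM NEM and 2 mM ammonium formate at pH 7.

Standards come first. I will give 2.5 mM labelled cysteine an hour at 37°C with 1 mM of each triose phosphate, in separate tubes, then add ten volumes of the NEM mixture.

At harvest I will rinse twice with cold saline on ice, scrape into 500 µL and centrifuge (17,000 × g, five minutes, 4°C). I will dry 350 µL under vacuum, take it up in 40 µL of 80% methanol per µL of cells, vortex and clear it again. Every vial gets equal standard, except an aliquot saved for 2MTDC, which the carried-over NEM would deplete.

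On HILIC I want 192.0336 for the conjugates and 190.0180 for 2MTDC in negative mode, and 247.0747 for Cys–NEM in positive. Carboxyethylcysteine shares the conjugates' mass, so retention and fragmentation must match my standards. My result is each analyte-to-standard ratio relative to the pyruvate-free medium.

I will call it sequestration if the conjugates drop, 2MTDC climbs and Cys–NEM holds, provided triose phosphates and conjugate export are unchanged. These surrogates have had little validation, so I will check for an increase over 50–800 µM cystine and a decrease with 0.5 µM erastin. They build up gradually, so I will claim neither concentrations nor fast kinetics.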